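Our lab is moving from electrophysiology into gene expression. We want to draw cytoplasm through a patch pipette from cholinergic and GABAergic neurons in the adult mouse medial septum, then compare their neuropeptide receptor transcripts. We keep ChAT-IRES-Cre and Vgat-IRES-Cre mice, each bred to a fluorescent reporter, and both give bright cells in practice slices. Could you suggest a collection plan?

Your ChAT cross will probably serve, but label the GABAergic cells with virus. An inherited reporter stays on after any episode of Cre expression, including one during development. With Vgat-IRES-Cre, it can mark more than half of basal forebrain cholinergic neurons, whose transcripts would then enter your GABAergic samples. Adult injection marks only a few percent of them. With ChAT-Cre, either route usually gives an almost entirely cholinergic population.

1. Obtain a fluorophore-only, Cre-dependent vector such as AAV10 hSyn-DIO-mCherry, starting at a few times 10^12 genome copies per ml.
2. Confirm your atlas coordinates with a pilot injection. Then deliver about 30 nl on one side in eight-week-old Vgat-IRES-Cre mice that lack the reporter allele. Include Cre-negative littermates and a few animals for histology.
3. Wait four weeks. Patchy coverage is acceptable because you will harvest only a few cells per slice.
4. Examine the Cre-negative brains. If they show more than negligible fluorescence, reduce the titer or replace the batch.
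5. In the Cre-positive histology animals, confirm by in situ hybridization that red cells contain Vgat RNA.
6. Immunostain septal sections from your ChAT cross for ChAT. Divide the number of cells with both signals by the number with the reporter, aiming for at least 95%. Experience with these crosses is mixed across labs, so rely on your own count. If it falls short, try virus in that line and stain again.
7. Once these checks pass, prepare 250 µm coronal slices in cold NMDG solution. Reject any animal from the cross with obvious off-target fluorescence, and avoid the track in injected animals.
8. Patch and harvest the labeled cells. Fill a separate set with biocytin and confirm their identity afterward, to test whether the cells you tend to choose are the intended type.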